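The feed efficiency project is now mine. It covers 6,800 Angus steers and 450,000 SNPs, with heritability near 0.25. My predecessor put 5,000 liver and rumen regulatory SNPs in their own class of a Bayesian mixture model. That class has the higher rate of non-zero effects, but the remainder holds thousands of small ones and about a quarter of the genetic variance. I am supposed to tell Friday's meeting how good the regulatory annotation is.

My instinct is to say that it misses a quarter of the variance. But what would a flawless annotation look like in these steers? I don't know. Cattle have long-range linkage disequilibrium, and BayesRC has 445,000 other SNPs from which to pick substitutes for effects it can barely locate. In a bad case, those substitutes could collect up to about a third of the variance. In a good case they collect very little, so I can't dismiss our quarter either.

I need traits whose causes I know. I'll build them from all 6,800 real genotypes at heritability 0.25, first using only regulatory SNPs as causes, then shifting 10%, 25% and 50% of the causes into the remainder. Each version gets replicate fits with unchanged classes.

Then I'll compare counts in each class and component, plus variance shares. Matching the total is insufficient, because it can be right while the split is wrong.

On Friday I'll show every compatible version. If these include the regulatory-only one, this fit leaves open whether anything was missed.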